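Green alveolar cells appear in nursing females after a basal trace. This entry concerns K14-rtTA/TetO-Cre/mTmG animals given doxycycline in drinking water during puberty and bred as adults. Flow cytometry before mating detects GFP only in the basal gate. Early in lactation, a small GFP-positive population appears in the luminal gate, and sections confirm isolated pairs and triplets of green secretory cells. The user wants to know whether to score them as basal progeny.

Most people first lengthen the washout or stain the green cells for K14. Neither settles the matter. This driver can become active in luminal cells during pregnancy without any doxycycline, and momentary Cre expression marks a cell long after the promoter falls silent. Treat such leak as the probable cause.

To test it, keep littermates with the complete genotype off doxycycline for life, and harvest them at the same lactation day and parity. Measure clones per epithelial area, cells per clone, and the GFP-positive share of luminal cells. Average across mice within each group, then subtract the untreated value from the treated value. The leak is only sparsely documented, so no standard background can replace this measurement.

If the groups are similar, or the control is missing, do not score the cells as basal progeny. Clones lacking green basal neighbors further favor leak.

If treated mice clearly exceed background, consider both stray luminal labeling during the pulse and true conversion. Follow up by labeling nearly all luminal cells and checking ducts and alveoli separately for dilution.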